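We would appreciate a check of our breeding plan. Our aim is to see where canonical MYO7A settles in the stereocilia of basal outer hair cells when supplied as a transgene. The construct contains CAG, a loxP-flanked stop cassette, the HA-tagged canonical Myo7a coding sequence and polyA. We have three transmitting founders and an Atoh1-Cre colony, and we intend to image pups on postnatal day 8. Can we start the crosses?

Yes, start them. Myo7a constructs run into trouble in basal outer hair cells when transcription depends on the standard Myo7a promoter. That fragment copies the canonical isoform's distribution and is essentially inactive in those cells, which appear to use another start site.

Your transcription comes from CAG once Atoh1-Cre removes the stop cassette. Myo7a supplies only the coding sequence, which does not bring the promoter's gradient with it. Atoh1-Cre also acts before birth, comfortably ahead of your imaging day, so nothing needs redesigning.

1. Cross each founder to Atoh1-Cre and keep the three lines separate.
2. Collect cochleae on day 8, including Cre-negative carriers to check for leaky expression.
3. Stain for HA and MYO6, and add phalloidin to show the bundles.
4. As for any new line, image each turn at the same settings. Record the positive fraction and the ratio of HA to MYO6 separately for inner and outer hair cells.

Keep a line with moderate expression and normal bundles, and go on to map the tag within the basal stereocilia.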